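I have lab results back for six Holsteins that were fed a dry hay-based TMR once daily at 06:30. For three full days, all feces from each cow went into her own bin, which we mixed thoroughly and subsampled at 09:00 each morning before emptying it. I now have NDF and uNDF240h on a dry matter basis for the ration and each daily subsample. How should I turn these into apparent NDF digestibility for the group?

You can use the standard marker calculation on the results as they are.

Collection time matters when a grab sample stands in for a whole day. In cows fed a dry TMR once each morning, fecal uNDF240h tends to be low 0–4 hours after feeding and near its peak at 12 hours, and calculated fiber digestibility moves with it. Your 09:00 subsamples, however, came from mixed bins holding everything passed in 24 hours. The highs and lows are already included, so the hour at which you scooped them introduces no such bias.

1. Average each cow's three daily values for fecal NDF and for fecal uNDF240h.
2. Calculate digestibility (%) = 100 × [1 − (ration uNDF240h / fecal uNDF240h) × (fecal NDF / ration NDF)].
3. Report the mean and standard deviation of the six cow values.

In your methods, state that the material came from mixed 24-hour collections on three days. You need no further sampling and no adjustment for time of day.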